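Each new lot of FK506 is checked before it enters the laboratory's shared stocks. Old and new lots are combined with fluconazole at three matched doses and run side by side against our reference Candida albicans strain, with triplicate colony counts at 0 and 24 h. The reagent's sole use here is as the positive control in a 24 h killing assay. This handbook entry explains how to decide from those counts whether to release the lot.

1. Match the reading to the reagent's job. When partners are ranked for lasting killing, counts must run to 72 h, because cultures given fluconazole and FK506 can fall sharply and then recover. This lot only has to reproduce a first-day effect in an assay that ends at 24 h. The existing counts measure exactly that, so proceed without further incubation.

2. Subtract each culture's log₁₀ count at 24 h from its log₁₀ count at 0 h. Using its own baseline allows for small differences in inoculum.

3. Check the old lot against its usual range. A failure there points to a problem with the run or the old stock and makes the comparison unreliable.

4. Compare mean reductions between lots at all three doses. A weak lot can look normal at a saturating dose.

5. Release the lot if the differences lie within the assay's established repeatability. Otherwise, make fresh solutions and repeat, since preparation errors can mimic low potency.

6. Record it as approved for the 24 h control, so that users know what was tested.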